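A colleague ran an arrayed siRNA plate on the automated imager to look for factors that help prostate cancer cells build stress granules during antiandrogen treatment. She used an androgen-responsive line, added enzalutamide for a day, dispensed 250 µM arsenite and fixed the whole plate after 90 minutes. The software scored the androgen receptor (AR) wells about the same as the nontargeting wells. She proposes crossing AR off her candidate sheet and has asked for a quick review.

Keep AR as a candidate, because this plate would probably look the same whether or not it contributes. The chief problem is dose. Although 250 µM is half the customary amount, the knockdown effect is lost beyond roughly 100 µM. Late fixation compounds this, since depleted cells are merely slower and recover their lost ground around 75 minutes.

Run a calibration plate first. Treat nontargeting wells with vehicle or 10 µM enzalutamide for 24 hours, then dispense 0, 10, 20, 50 and 100 µM arsenite across columns for one hour. Select the first concentration at which enzalutamide wells clearly contain granules and vehicle wells remain at baseline. Expect something near 20 µM, with no response to enzalutamide by itself.

Repeat the knockdown under that combination on three plates, fixed at 30, 60 and 75 minutes, each carrying its own nontargeting and single-treatment wells. Call AR a supporting factor if its wells lag early and then converge. This window has not been widely validated, so adjust it to your controls and confirm any hit with a different siRNA.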